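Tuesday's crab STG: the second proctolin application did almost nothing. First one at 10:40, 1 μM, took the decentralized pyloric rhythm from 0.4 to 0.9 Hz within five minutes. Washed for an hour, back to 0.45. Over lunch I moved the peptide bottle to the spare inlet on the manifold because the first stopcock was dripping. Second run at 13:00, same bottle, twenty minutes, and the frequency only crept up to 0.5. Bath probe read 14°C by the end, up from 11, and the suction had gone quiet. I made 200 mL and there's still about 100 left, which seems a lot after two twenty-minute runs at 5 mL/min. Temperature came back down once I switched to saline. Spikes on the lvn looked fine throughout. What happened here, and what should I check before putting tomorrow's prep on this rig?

My best bet is that little proctolin reached the ganglion because the spare inlet wasn't flowing. Two runs should have used all 200 mL, so the remaining 100 is one run's worth. Stalled flow also explains the quiet suction and the warming, since chilled saline stopped arriving. Three degrees could account for the rise to 0.5 Hz, so there's no need to invoke desensitization.

Before tomorrow's prep, run saline through that inlet into a cylinder at the bath end. You should collect 10 mL in two minutes. If it falls short, check these in order:

- An unprimed line may be airlocked, so flush it with a syringe until the bubbles clear.
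- The stopcock may be turned the wrong way or the tubing pinched, so trace the whole path.
- Salt may be blocking the unused port, which warm distilled water should clear.
- The bottle may be unvented or too low, so loosen the cap and match the saline bottle's height.

If it still won't flow, replace the dripping stopcock and use the original inlet. Then run dye through to time its arrival, rinse, and confirm that the bath holds 11°C for twenty minutes.

Exclude Tuesday's second application and repeat with fresh proctolin. Mark the bottle level at each switch so you catch a stall within minutes.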